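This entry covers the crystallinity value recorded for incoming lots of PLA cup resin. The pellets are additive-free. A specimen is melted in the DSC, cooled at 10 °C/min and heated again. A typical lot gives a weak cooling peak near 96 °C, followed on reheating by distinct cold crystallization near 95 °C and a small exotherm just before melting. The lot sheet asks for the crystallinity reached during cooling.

1. Check the formulation, because PEG can make PLA form α crystals below 100 °C, and treating those as α′ overstates crystallinity. This resin has no plasticizer, so the ordinary temperature rule applies.
2. Assign α′, since neat PLA grows that form below 100 °C.
3. Integrate the cooling run's excess specific heat over the liquid baseline, starting from the melt, to obtain the crystals' melting enthalpy, H(T).
4. Divide by the α′ enthalpy, 20.9 + 0.74T − 0.0011T² J/g (T in °C). Record the maximum, because the later decline is attributed to rigid amorphous material.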